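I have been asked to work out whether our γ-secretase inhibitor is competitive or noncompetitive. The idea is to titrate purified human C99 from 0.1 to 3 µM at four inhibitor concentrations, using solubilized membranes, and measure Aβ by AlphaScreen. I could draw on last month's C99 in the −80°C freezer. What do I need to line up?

I should purify C99 on the day and start the titrations immediately. The classification rests on how apparent Km and Vmax move, and Km needs trustworthy low-substrate points. Those are the points said to become erratic with frozen C99 in at least one version of this assay, especially once the stock is over a week old. Activity at saturation stays high, so a good 3 µM control would not clear last month's tubes. Nor would synthetic standards, which need not behave like reaction samples.

If I cannot get column time, I will first run triplicates at 0.1 µM without the test compound, plus fully inhibited blanks. I will read three twofold dilutions within the linear Aβ range, each against standards with matching C99. Replicates must agree, and concentration times dilution factor must hold steady within their error. Even a pass would leave me needing one comparison with fresh substrate before quoting Km values.

Since that means purifying anyway, I will book the column and run all four inhibitor concentrations and the vehicle curve from that day's preparation.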